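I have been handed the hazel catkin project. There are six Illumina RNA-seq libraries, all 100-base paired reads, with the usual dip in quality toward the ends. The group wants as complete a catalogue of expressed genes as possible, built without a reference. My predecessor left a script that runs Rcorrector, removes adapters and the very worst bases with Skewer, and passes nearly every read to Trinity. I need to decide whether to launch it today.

Is such gentle cleaning safe? That depends on the assembler. I would worry with SOAPdenovo-Trans at k = 25, where light trimming can roughly halve recovery of the conserved genes that BUSCO checks. There I would follow correction with a Q15 sliding window and accept losing nearly a quarter of the reads.

But this script calls Trinity, which tolerates light trimming and usually recovers slightly more genes with it. Completeness is our goal, so I have no reason to cut harder. I will launch the script as written and run BUSCO afterward as usual.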